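When an antibody against neutrophils changes a mouse's lung disease, were neutrophils responsible? In allergic inflammation, its target, Ly6G, also appears on many eosinophils. These other immune cells can disappear too, probably through direct depletion, so either population might explain the result.

Likewise, a rise in neurofilament-M staining in early chick retina looks like extra ganglion cells, the eye's output neurons. But other young neurons pass through a phase of making this protein, so neuron production in general may have risen. Both readings assign a mixed group's behaviour to its best-known member.

Users bring us questions such as this.

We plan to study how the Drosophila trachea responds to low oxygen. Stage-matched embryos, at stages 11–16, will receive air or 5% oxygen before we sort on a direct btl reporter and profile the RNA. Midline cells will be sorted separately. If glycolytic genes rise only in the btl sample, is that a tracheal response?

Here too, one marker stands for one cell type, and a change in anything else it captures will pass for a change in that type. Non-tracheal fluorescent cells are your eosinophils or young neurons. They could produce the entire rise while the trachea does nothing.

A btl sort does contain such cells. The enhancer labels amnioserosa, lateral ectoderm and endoderm, none covered by your midline sample, and gives only around twofold trachealess enrichment. The comparison remains useful, but report it as a response of reporter-positive cells. To locate it, stain for the leading transcripts in intact embryos from both treatments, and look for an increase within the tracheal branches themselves.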